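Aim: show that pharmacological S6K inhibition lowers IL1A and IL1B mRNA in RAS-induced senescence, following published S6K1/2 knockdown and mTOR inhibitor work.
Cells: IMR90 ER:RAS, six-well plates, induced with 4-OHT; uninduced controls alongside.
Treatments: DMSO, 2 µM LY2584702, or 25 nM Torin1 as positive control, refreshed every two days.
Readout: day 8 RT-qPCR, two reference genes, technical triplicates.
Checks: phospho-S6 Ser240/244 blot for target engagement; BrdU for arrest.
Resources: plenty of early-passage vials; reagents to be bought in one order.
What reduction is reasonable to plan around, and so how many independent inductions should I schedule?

The expectation of a large fall comes from removing both S6 kinases or inhibiting mTOR, so I need to ask how much of that carries over to this compound. Knockdown depletes both proteins. Torin1 suppresses both and also acts through 4E-BP, reducing translation that feeds the inflammatory programme. LY2584702 leaves that branch working and is principally an S6K1 inhibitor, with less certain coverage of S6K2 at 2 µM. It could match those interventions, but sizing the experiment on their effects risks missing a real, smaller reduction.

The phospho-S6 blot will expose an inactive drug, and Ser240/244 is the appropriate site, although losing that signal cannot tell me how far the transcripts should fall. BrdU addresses the possibility that cytokines drop because cells escape arrest. Regular refreshing limits drug decay, and two reference genes give some protection against a shifting denominator. I see no need for more controls.

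What remains is variation between inductions. IL1A and IL1B rise steeply and reinforce their own expression, so modest differences in timing or density can become large by day 8. The customary three replicates work when an effect dwarfs that noise, and technical triplicates do nothing to reduce it. Comparing drug with DMSO within each induction will cancel the shared part.

Suppose the paired differences have a standard deviation of half a cycle, which is a planning assumption. A 70% reduction is about 1.7 cycles, detectable with three or four inductions. A reduction of one third is about 0.58 cycles and needs roughly eight for 80% power per transcript at a two-sided 5% level. Greater scatter or a smaller effect would still leave the result uncertain. A small pilot would estimate that scatter poorly, and with plentiful vials and a single order, buying enough now is the cheaper protection.

Plan around a one-third reduction and schedule eight independent inductions from separate thaws, each containing every condition. Order for all eight, and analyse the paired differences in normalised Ct once the set is complete.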